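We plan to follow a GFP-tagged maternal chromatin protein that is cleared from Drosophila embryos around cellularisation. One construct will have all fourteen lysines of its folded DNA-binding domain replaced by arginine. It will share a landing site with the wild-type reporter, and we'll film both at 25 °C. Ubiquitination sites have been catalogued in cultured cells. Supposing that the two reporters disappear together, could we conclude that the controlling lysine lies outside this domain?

You would be inferring that each of fourteen changes is without effect from the behaviour of all fourteen together. That works only if they cannot counteract one another. When many alterations are packed into one folded structure, some may give the protein another reason to disappear, hiding the protection that one of them provides.

A plant linker histone behaves this way: replacing its globular lysines wholesale can leave clearance looking normal, while replacing just one of them causes persistence. Destabilisation is a possible explanation, and is unproven. Nobody knows how common this is, so for your protein it is only a suspicion. If it applies, though, you would wrongly dismiss the DNA-binding domain and begin searching elsewhere.

You could conclude only that this particular mutant is cleared. The domain would be neither excluded nor implicated. Use the cultured-cell catalogue to pick its likeliest lysines, and mutate them singly and in one small set. Persistence of any of these would show that the block had misled you. Also measure every reporter against wild type in early embryos, before clearance starts. A weak starting signal would make the block's disappearance especially hard to interpret, but a normal one would not rule out masking, so make the single mutants either way.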